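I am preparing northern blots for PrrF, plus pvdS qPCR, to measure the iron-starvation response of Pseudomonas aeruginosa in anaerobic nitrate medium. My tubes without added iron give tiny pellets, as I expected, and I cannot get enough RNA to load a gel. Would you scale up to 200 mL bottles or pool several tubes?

Change the treatment before scaling up. Leaving iron out nearly halts growth on nitrate but barely induces either target, so neither tiny pellets nor low iron content indicates a response. Grow both arms with 5 µM Fe(II) and 1 mM calcium, adding 10 µM calprotectin to one and buffer to the other. This protein binds Fe(II) yet permits growth, and should strongly induce PrrF and pvdS by about 8 hours at 37°C. Not every lab sees this, so first confirm in a few tubes that PrrF and viable counts rise together.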